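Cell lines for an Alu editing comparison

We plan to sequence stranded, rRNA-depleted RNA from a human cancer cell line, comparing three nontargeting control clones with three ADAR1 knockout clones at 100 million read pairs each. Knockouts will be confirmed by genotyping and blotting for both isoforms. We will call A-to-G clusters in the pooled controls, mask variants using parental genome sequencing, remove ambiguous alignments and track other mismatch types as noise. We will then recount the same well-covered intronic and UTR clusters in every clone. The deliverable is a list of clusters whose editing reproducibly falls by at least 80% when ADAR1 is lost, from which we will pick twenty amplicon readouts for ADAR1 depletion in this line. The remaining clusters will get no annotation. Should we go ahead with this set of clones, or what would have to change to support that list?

Some cancer lines tolerate ADAR1 loss poorly, because unedited double-stranded RNA activates MDA5 and PKR. The knockouts that grow out may therefore come from cells with unusually weak sensing, or may carry a lasting interferon response. That would matter a great deal if you were describing how ADAR1 controls expression or survival. Your measurement, though, is the edited fraction of reads at the same well-covered clusters. A transcript that merely becomes scarcer does not lose editing by that measure, and one that disappears fails the coverage requirement.

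A clone could also harbor cells with an intact allele, or retain p110 after losing p150. Genotyping and blotting for both isoforms address that, and any small remainder would tend to shorten your list without putting false entries on it. Likewise, editing maintained by ADAR2 will keep some clusters from reaching an 80% fall, though results differ between labs on how much Alu editing ADAR2 sustains without ADAR1. Since you are leaving those unannotated, you make no claim that they are independent of ADAR1, and you do not need an ADAR2 or double knockout to explain them.

Inherited variants and misaligned Alu reads can imitate editing, but you are masking the first and filtering the second, and neither should vanish consistently in three knockouts. A mutation private to one control clone would not produce a cluster that recurs in the other two. Calling sites in the pooled controls slightly favors those whose editing was overestimated by chance, but with good coverage and recounting in each clone, that is very unlikely to create a reproducible fivefold drop.

A rescue line would help exclude off-target effects, yet the simplest explanation by far for losing clustered A-to-G changes after removing the main enzyme that makes them is the removal itself. A second cell line would test a generality you are not claiming.

Go ahead with these six clones as planned. I am confident the comparison supports the list you describe, and I expect it to give you many more than twenty candidates.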